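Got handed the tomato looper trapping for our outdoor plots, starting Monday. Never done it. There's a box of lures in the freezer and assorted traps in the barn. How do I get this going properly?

Plan on bucket traps with funnels, one lure each, checked twice a week. Before Monday, read the species and expiry date on the lure packets. Tomato looper usually means Chrysodeixis chalcites, but the name gets used loosely and other loopers need different lures. Ask for last year's records too, since matching the trap type and positions keeps your counts comparable.

Pick matching traps from the barn, but only ones known to have been used for this species or never used. Old pheromone lingers after washing and can suppress catches, so buy new ones if their history is unknown. Each bucket needs an insecticide strip, used as labeled, or some soapy water if it has no drain holes. Sticky deltas will do for detecting the first arrivals, but they clog quickly with moths this size.

Two traps per plot is a reasonable start, or three or four across the site if the plots are small and close together. Put them about 30 to 50 m apart, away from lights and hedges, on firm stakes with the entrance just above the foliage, and raise them as the crop grows. Take out only the lures you need, let the packets warm before opening, and wear disposable gloves to put one in each basket under the lid. Write the trap number and date on the trap, and carry the wrappers away.

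At each visit, empty the traps and record the date, trap number and count, including zeros. Report moths per trap per night. Change lures about every four weeks, or as the supplier directs. Other loopers may turn up, so freeze your first catches and have someone confirm them.

The traps tell you when males are flying, but predict damage poorly. Once catches rise, check leaf undersides on 20 to 30 plants per plot weekly for eggs, green looping larvae and feeding holes. If you find larvae while the traps stay empty, try fresh lures in new traps.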